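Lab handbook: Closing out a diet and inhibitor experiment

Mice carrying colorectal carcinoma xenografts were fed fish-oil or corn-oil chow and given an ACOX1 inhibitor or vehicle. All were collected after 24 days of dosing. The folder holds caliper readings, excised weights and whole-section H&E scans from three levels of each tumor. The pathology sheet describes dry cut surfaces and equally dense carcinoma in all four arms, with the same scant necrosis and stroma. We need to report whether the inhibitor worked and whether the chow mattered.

Analyze these tumors by weight and caliper volume, as usual.

Size becomes unreliable when diet or treatment changes what a tumor is made of. With fish-oil feeding, ACOX1 inhibition can remove cancer cells while fluid, necrosis and perhaps stroma maintain the bulk. Efficacy then has to be judged from non-necrotic, pan-keratin-positive cells across whole sections. Here, the pathology sheet shows dry, equally cellular tumors in every arm, so a milligram represents about the same amount of cancer throughout the experiment.

1. Match every weight and caliper record to its mouse, and account for any missing animals. Unexplained omissions can bias a comparison even when the measurement is sound.
2. Keep the size endpoint named in the protocol as primary. Choosing between weight and volume after seeing which looks better inflates the chance of a false positive.
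3. Calculate volumes as length × width² ÷ 2, and plot each animal's growth. Check final volumes against weights, because a stray point often reveals a recording error.
4. Fit the log of the primary endpoint with terms for diet, drug and their interaction, using one final value per mouse. The log scale expresses effects as proportional changes, and the mouse is the unit that was dosed.
5. Report the inhibitor-to-vehicle ratio on each chow with its confidence interval. This shows both the estimated effect and the range that the data allow.
6. Use the interaction term to judge whether the chow changed the response. A significant result on one diet and a nonsignificant result on the other does not establish a difference between them.
7. Include the pathology description in the report, since it supports using size as a measure of cancer burden.

No additional staining is needed. If the weights show no detectable drug effect, report that finding with its uncertainty.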